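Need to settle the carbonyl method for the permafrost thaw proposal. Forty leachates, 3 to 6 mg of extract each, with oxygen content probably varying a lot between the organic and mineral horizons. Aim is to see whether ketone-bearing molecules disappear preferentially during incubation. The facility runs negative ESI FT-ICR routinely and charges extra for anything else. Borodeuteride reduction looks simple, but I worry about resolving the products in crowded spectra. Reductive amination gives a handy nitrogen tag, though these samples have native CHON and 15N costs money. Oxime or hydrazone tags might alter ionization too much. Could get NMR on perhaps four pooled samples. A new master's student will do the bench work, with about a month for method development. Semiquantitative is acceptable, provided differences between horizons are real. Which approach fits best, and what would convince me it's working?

I'd use sodium borodeuteride. It suits routine negative ESI, leaves the acidic groups that drive ionization intact, avoids confusion with native CHON and is manageable for a new student.

Crowding should be tolerable. Each reduced carbonyl adds 3.022 Da, and the main overlap, deuterium against carbon-13, is a 2.9 mDa split. Ask for resolving power of at least 300,000 at m/z 400, and test your most crowded organic horizon sample first.

Start with 0.5 mg of extract in 1 mL of water at pH 10 or so, add about 5 mg of fresh borodeuteride and leave it overnight under nitrogen, vented. Acidify slowly in the hood, desalt on PPL and rinse well to remove borate. Give every sample a reagent-free partner at the same pH, and inject at matched carbon concentration.

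Spend the month on pooled material from both horizons. I'd be convinced if doubling the dose and time changed little, spiked model ketones converted above 90% in both matrices, and untreated controls gave almost no deuterium assignments. A parallel ordinary borohydride reduction checks those assignments further. Triplicate scatter should be well below the horizon difference, and a 50:50 mixture should fall between its parents.

For the incubation, ask whether formulas with high initial labeling lose more intensity than weakly labeled ones of similar O/C, mass and aromaticity. That keeps oxygen content from masquerading as a ketone effect. Use the NMR on pools from each horizon before and after incubation, as an independent check on direction.

Call the measurement reducible carbonyls, since aldehydes also react, while quinones can reoxidize without retaining label. If resolution proves inadequate, try narrower acquisition windows, then 15N amination on a subset. Amination can fall off with too much reagent as well as too little, which could fake a horizon difference. Start at 10 equivalents of ammonium acetate and 2 of cyanoborohydride per sample oxygen, and check fivefold lower and higher doses on each horizon's pool with unlabeled reagent first.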